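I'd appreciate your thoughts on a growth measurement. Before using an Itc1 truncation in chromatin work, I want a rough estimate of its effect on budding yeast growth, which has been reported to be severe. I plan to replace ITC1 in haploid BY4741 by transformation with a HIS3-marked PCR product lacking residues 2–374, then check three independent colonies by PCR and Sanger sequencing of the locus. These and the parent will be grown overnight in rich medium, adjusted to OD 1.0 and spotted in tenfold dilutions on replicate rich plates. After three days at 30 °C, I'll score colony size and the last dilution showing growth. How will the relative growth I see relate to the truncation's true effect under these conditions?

The relative growth you see should be a fair, rough measure of the truncation's true effect. If the defect is severe, all three isolates will form clearly smaller colonies than the parent. They may also show growth at fewer dilutions, if cells die or their colonies are too small to see by day three.

With a sick haploid, it is natural to wonder whether suppressors could hide the defect. However, each transformant starts from one cell that is very unlikely to carry one already. At a rough rate of one per million divisions, suppressors would usually appear only once the colony is large, leaving little time to take over during one overnight culture. That would have to happen in all three independent isolates to mislead you. A suppressed minority would simply appear as a few large colonies among many small ones.

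Go ahead with the fresh, verified transformants. Give most weight to typical colony size in the dilute spots, since it reflects growth rate more closely than the tenfold endpoint does.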